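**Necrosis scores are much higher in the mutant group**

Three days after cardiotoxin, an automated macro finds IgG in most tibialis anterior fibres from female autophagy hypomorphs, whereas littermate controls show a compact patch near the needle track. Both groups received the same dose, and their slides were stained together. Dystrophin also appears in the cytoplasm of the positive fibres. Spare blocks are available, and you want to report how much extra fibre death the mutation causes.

Reporting the macro's total could overstate mutant death by tens of percentage points. Fibres with reduced autophagy can become permeable far beyond the lesion and apparently recover. Cytoplasmic dystrophin offers no confirmation, because it, like nNOS, moves inward in both leaky and dying fibres.

1. Gather day 3, roughly day 6 and uninjured muscles for both genotypes.
2. Stain for IgG, basal lamina and nuclei, with H&E, embryonic myosin and dystrophin on serial sections. Replace any mouse primary antibodies, since absorbed IgG can masquerade as internalised protein. Scan from edge to edge.
3. Take the positivity cut-off and expected fibre size from each genotype's uninjured tissue. Otherwise, naturally smaller mutant fibres may seem shrunken.
4. Rescore blind, which is the most important correction. **Record positive fibres as leaky when size and shape are normal, nuclei are peripheral and no infiltrate surrounds them.** Record them as necrotic when infiltrating cells surround or enter them; these are generally small or misshapen. Negative, normal fibres are undamaged. List regenerating and doubtful fibres separately.
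5. Divide each animal's necrotic and leaky counts by the section's total fibre count, and multiply each by 100.
6. Measure the infiltrated area and its density of necrotic fibres. Mutants may still show a real excess there, through greater death or slower removal of debris.
7. Find the equivalent zone at day 6. Full-sized, IgG-free fibres with peripheral nuclei and membrane dystrophin, even if faint, suggest recovery. Small fibres with central nuclei and embryonic myosin show replacement. Neither fading IgG nor an earlier IgG measurement distinguishes these fates.

If morphology and follow-up are unavailable, report increased permeability and leave death open. The evidence comes from few animals of one line, survival is inferred and the mechanism is unknown, so verify the pattern in your colony. If infiltrate proves to extend throughout the positive region, keep the conventional count.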